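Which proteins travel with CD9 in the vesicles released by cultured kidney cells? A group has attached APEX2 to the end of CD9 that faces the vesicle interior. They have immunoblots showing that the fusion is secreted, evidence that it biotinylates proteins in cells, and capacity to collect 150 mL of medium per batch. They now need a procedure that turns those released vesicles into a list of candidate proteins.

Work backwards from the list. A protein is specifically captured because it carries biotin. It carries biotin because nearby APEX2 generated short-lived radicals during a brief peroxide pulse. Once that pulse is quenched, purification can collect existing label but cannot add any.

Conditions during the pulse therefore decide the result. On a dish, cells label well, while vesicles scattered through the medium can remain blank despite containing the enzyme. Dilution is the proposed explanation, although cells and medium might also consume peroxide or quench radicals. Pelleting the vesicles before labelling addresses all of these possibilities, and the procedure follows from that choice.

First, the vesicles must be gathered unreacted. Condition medium with vesicle-depleted serum for about 48 hours and remove it, leaving the cells to be labelled separately. Clear it for 10 minutes at 300 × g and 20 minutes at 2,000 × g, omitting a 10,000 × g spin if larger vesicles matter. Ultrafilter to about 15 mL, then pellet with polymer.

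Second, neighbours must stay together, so label without lysing. Overlay the pellet with 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute, taking care never to dislodge it.

Third, the reaction must end before contents mix. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and include these in the RIPA lysis buffer.

Fourth, the signal must come from vesicles. Verify the fusion, Alix and CD81, and the absence of calnexin. Scarce fusion calls for checking pellet loss and collecting more medium. Because support for this workflow is limited and qualitative, probe about 25 µg with streptavidin-HRP and require a smear well above a no-peroxide pellet.

Finally, capture on streptavidin beads for mass spectrometry, confirming strong signal in the eluate and little in the flow-through. Polymer brings down contaminants, so process an unlabelled pellet identically. Since labelling reaches roughly 20 nm, covering much of a small vesicle, hits suggest co-packaging with CD9 and do not establish binding.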